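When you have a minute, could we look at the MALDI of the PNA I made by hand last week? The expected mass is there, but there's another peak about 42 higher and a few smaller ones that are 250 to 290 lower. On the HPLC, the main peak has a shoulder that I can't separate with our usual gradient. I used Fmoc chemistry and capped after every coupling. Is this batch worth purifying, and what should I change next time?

Yes, it is probably worth purifying, provided the expected product accounts for most of the main HPLC peak. MALDI heights are only a rough guide to abundance, so collect the front, centre and shoulder of an analytical injection and run MALDI on each before committing the batch.

The +42 peak is almost certainly acetylation from capping, and is a good candidate for the shoulder. Check whether you capped after the final Fmoc removal. Otherwise, some Fmoc may have come off before the last cap, or a nucleobase may have been acetylated. An N-terminal acetyl usually matters little for hybridisation but blocks labelling there, whereas a modified base can weaken binding. MS/MS can help locate it.

The lighter peaks fit single-residue deletions: 251 for C, 266 for T, 275 for A and 291 for G. Properly capped failures would be acetylated truncations, so these suggest incomplete Fmoc removal or incomplete coupling followed by incomplete capping, often because chains aggregate on the resin.

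For purification, use C18 at 55 to 60°C with water and acetonitrile containing 0.1% TFA, and flatten the gradient to 0.25 to 0.5% per minute around the peak. Heat often helps most, because it reduces PNA aggregation. Load lightly, collect narrow fractions and pool by mass. If the shoulder persists, try C8 or phenyl, or sacrifice yield with a tighter cut. I would remake it only if deletions remain in the best fractions.

Next time, skip the cap after the last coupling, and keep the others to about five minutes with fresh reagent. Wash out piperidine thoroughly, and capping mixture too before each deprotection. Use resin loaded at about 0.1 to 0.2 mmol/g, and double couple in purine-rich stretches and wherever the missing masses point. Deprotect with two or three short treatments of fresh 20% piperidine, since long exposure promotes acyl migration. A test cleavage halfway through will reveal trouble before you spend the remaining monomer.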